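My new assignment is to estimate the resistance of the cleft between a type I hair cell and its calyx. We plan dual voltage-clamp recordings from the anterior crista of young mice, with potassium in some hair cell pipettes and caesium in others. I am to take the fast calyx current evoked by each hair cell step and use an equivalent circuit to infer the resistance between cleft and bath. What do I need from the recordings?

These data arise when one amplifier drives current through the hair cell pipette and the other registers a change at the calyx. My circuit assumes that the first current crosses the hair cell membrane. If the seal is gone, the pipette is effectively open and can pass tens of nanoamperes directly into the tissue. In this preparation the calyx, at least in some pairs, still responds with graded fast and slow currents much like the real ones. My equations would turn those into a resistance, and I would have no grounds for calling it the cleft's.

That makes the state of the hair cell electrode my first requirement.

I will ask for tests immediately before and after each protocol, saved without leak subtraction or whole-cell cancellation. Steps of ±10 mV from −100 mV must reveal membrane capacity transients and a seal greater than 100 MΩ. Those steps are too small to test voltage-gated currents, so I also need a raw family from −130 to 0 mV, spaced by 10 mV, which should be clearly nonlinear. If we add 4-AP to any pipettes, I will drop that last condition for those cells and keep the other two.

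Outright failure should be easy to recognize: about 10 MΩ, a holding current near −10 nA, no transients and an ohmic line through zero. With both cells held at −100 mV, mirror-image jumps at the start and end of the calyx response would also send me back to the presynaptic trace.

Could I skip this for caesium? No. Potassium ejection is only a guess at the cause, and an extracellular voltage shift, which is no less plausible, would not need potassium.

I will put the tests into the acquisition protocol for both solutions and calculate cleft resistance only where the hair cell passes before and after.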